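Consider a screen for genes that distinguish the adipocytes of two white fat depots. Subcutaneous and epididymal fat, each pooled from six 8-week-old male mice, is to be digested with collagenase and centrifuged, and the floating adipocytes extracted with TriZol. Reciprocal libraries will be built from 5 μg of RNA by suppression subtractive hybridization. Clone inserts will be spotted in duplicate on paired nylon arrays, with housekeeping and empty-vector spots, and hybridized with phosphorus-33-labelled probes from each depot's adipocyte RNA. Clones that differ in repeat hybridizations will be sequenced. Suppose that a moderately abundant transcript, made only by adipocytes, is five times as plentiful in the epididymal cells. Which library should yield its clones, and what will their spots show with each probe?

Let's follow the transcript through the handling. Warm collagenase frees adipocytes but also induces stress genes and can lower some adipocyte messages. Both depots receive it, so we'd need a strongly depot-specific response to erase a fivefold difference, and nothing here suggests one.

Flotation can bring along adhering macrophages and endothelial cells. That matters for unidentified hits, but our transcript is made only by adipocytes, so contaminants can only dilute it. To cancel the difference, they would have to supply roughly 80% of the epididymal RNA with the other preparation clean, which is implausible.

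Subtraction also equalizes abundances, and the driver will remove some of our transcript because both depots express it. Recovery isn't guaranteed, but a moderately abundant message in fivefold excess is a reasonable candidate for enrichment. Our probes come from unsubtracted RNA, so they retain the original ratio.

We therefore expect its clones in the library made with epididymal tester and subcutaneous driver, and few or none in the reverse library. After background subtraction and housekeeping normalization, both duplicate spots should be roughly five times stronger with the epididymal probe, with a weaker but probably detectable subcutaneous signal.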